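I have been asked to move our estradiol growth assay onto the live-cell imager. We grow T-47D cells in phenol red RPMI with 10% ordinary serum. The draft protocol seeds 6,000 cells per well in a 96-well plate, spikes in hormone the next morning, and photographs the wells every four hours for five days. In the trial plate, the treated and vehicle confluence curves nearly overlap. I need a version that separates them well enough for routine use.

Most people would first raise the dose or switch to stripped serum, assuming that the receptor is already full. But 10% serum supplies only about 7 pM estradiol, and phenol red contributes little. What worries me is five days in the same liquid. These cells release unidentified factors that promote growth and blunt the estradiol response. Extra hormone, daily spikes and top-ups all leave those factors in the well, so I have to take the medium out.

I will seed 1,000 cells in 100 µL and let them attach overnight. Next morning I will add 5 µL of 1 µM estradiol to 5 mL of fresh, warm medium, giving 1 nM, and prepare a solvent-matched control. Working a few wells at a time so that nothing dries, I will remove essentially all the seeding medium and immediately run 100 µL of treatment down the wall. I will repeat that exchange every 24 hours, between scans, in vehicle wells too.

My pilot will compare daily exchange with unchanged medium at 1,000 and 5,000 cells per well. On days three and five I will calculate (treated − blank)/(vehicle − blank), using cell-free wells as blanks and each condition's own vehicle. I want a response that lasts while the cells remain subconfluent. Exchanged controls may grow more slowly, so I will check the images for bare patches to tell that from aspiration loss.

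To test the explanation, I can add one-fifth volume of filtered three-day conditioned medium at each change, against fresh medium. A smaller response would support it.

The evidence is narrow and comes mostly from short MTT assays in larger wells, so I must measure our own gain and confirm confluence with cell counts. I will not assume this schedule suits fulvestrant assays, because it weakens that inhibition. Work requiring estrogen deprivation will still need stripped serum.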